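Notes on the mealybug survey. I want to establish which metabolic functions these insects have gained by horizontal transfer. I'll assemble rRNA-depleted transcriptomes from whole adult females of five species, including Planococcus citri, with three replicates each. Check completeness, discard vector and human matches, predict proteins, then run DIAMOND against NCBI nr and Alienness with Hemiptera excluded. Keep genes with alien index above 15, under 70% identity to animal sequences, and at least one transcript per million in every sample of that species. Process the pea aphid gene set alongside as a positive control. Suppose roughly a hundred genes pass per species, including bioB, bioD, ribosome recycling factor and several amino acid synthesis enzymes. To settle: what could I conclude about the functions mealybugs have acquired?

I start with what the alien index measures: whether a protein resembles non-animal sequences more than animal ones. It says nothing about which genome encodes it. Whole mealybugs generally contain bacteriomes packed with symbionts, in Planococcus citri Tremblaya with Moranella inside it, and rRNA depletion retains bacterial messages.

Could enough get through to matter? These symbionts express hundreds of genes, so they could readily supply most of a hundred hits. Their transcripts would score as alien, survive vector and human filtering, and exceed one transcript per million in every replicate, because every female carries them. Amino acid synthesis and ribosome recycling are just what I would expect them to express.

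I also wonder whether the aphid control protects me. It is a gene set from an assembled insect genome, so recovering its known transfers shows sensitivity without testing whether I can reject symbiont RNA. Nor can I sort the list by function, since mealybugs do carry real nuclear transfers, including biotin genes, that complement their symbionts. Some hits, such as bioB and bioD, may well be real.

I could therefore conclude only that the insects and their resident microbes together express these foreign-looking genes. The list is probably a mixture dominated by symbiont transcripts. To call a function acquired, I would screen against each species' symbiont genomes, place the remaining genes on insect chromosomes using long reads linking them to insect genes at host-like coverage, and confirm their origin with gene trees. Spliced introns would add support.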